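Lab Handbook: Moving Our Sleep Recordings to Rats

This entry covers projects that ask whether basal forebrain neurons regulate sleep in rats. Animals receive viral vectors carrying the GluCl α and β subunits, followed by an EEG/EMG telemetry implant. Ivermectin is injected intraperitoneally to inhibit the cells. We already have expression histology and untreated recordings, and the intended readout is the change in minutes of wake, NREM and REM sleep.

Validate the ivermectin dose in rats without functional channels before interpreting any sleep change. In mice, 10 mg/kg alone can increase waking and suppress NREM and REM sleep, which a vehicle comparison would misattribute to silencing.

1. Prepare β-only rats with the same surgery. They form no working channel, so they reveal what the drug itself does.
2. Record a 24-hour baseline and at least 48 hours after each candidate dose. Sparse mouse evidence favors 5 mg/kg and suggests that 2.5 mg/kg is ineffective, but rats need their own range.
3. Reject doses that shift any state in controls. Require confidence intervals that exclude effects of the size you seek, because a nonsignificant shift can still matter.
4. Verify inhibition in two-subunit rats by electrophysiology, because a dose that spares sleep may also fail to silence.
5. Give both groups vehicle, then ivermectin, at the same circadian time. Record for four days and separate each light and dark phase, since effects may be delayed or confined to one phase.
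6. Subtract the controls' ivermectin-minus-vehicle change from that of the two-subunit rats, and test the group × treatment interaction. This removes the shared drug response.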